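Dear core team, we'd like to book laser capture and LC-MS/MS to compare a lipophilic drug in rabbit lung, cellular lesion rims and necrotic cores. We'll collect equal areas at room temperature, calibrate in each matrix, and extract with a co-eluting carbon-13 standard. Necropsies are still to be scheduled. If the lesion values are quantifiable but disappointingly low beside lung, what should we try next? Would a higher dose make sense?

Dear colleagues, many people would blame ion suppression, but your co-eluting labelled standard compensates for that. What it can't cover is the work done before it enters the tube. Whenever a control starts late, whatever has already disappeared, or remains trapped in the sample, goes uncounted. That share can vary between materials while every quality check passes.

Your drug must survive cutting and dissection and then come out of three different tissues, whereas the spiked calibrators face none of this. Laser capture can under-measure a lipophilic drug several times more severely in lesions than in lung, enough to invert their order. Instability or poor extraction is probably responsible, although neither is established. If your compound is affected, a higher dose could use up more rabbits and return the same misleading ratio.

The next step should be a comparison with conventional homogenates, so please arrange it before necropsy. From every animal and time point, reserve uninvolved lung and whole cellular lesions, with surrounding lung trimmed off. We'll test stability in each matrix and keep bench time short.

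For each tissue, we'll estimate recovery as captured concentration over homogenate concentration, with a confidence interval, and divide the captured values by it. Whole lesions aren't identical to rims, so that correction is approximate. Cores sampled only by laser will have to borrow the cellular lesion factor, which we'll label as an assumption and vary over a plausible range. Please hold off on changing the dose until we know whether the shortfall survives correction.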